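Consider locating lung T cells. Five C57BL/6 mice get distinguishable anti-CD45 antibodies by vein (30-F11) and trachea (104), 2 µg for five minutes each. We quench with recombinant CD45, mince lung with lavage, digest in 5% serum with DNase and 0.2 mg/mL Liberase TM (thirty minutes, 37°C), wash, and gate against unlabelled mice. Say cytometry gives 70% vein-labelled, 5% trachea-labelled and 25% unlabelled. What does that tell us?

Let's start with why brief antibody labelling works in blood. Blood is a well-mixed liquid, its cells are exposed, and endothelium holds antibody back for several minutes. Healthy airways also have a tight barrier, but they are branching, air-filled and partly coated in mucus. An instilled dose can miss some luminal cells, which we would then count as tissue cells.

How much could that matter? If we reached only half of them, the true split would be 70% vascular, 10% airspace and 20% tissue. To explain away the whole unlabelled population, we would have to miss five in six, which is unlikely with a well-distributed instillation. Checking the labelled fraction in a separate lavage aliquot would give a rough measure of coverage.

Next, mincing destroys the barriers, so could leftover antibody label the wrong cells? We have quenched it, and substantial spread should produce double positives. Our three categories leave essentially none.

Finally, blood cells come ready suspended, whereas embedded cells must be released. A thirty-minute digest probably favours vascular and lavage cells. If tissue cells were recovered half as efficiently, their true share would be 40%. That alters the proportions without changing where each recovered cell came from.

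So about 70% of recovered T cells were intravascular, which is reasonable for the lung's large capillary bed, 5% were accessible from the airspace, and 25% were sheltered from both routes, most likely in lung tissue. We should treat 5% as a probable lower estimate, and remember that location during these few minutes does not establish long-term residency.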